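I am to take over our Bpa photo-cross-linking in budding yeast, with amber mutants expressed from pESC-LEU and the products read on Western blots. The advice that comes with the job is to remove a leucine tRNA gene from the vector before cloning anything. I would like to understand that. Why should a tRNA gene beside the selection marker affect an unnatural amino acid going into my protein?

The mechanism is unknown. The effect, which comes from bench experience and has no documented comparison behind it, is that this gene greatly reduces Bpa incorporation at amber codons in yeast carrying multicopy pESC-LEU. Surplus leucine tRNA might misread amber codons or hinder the engineered tRNA. Alternatively, the deletion might work by changing LEU2 expression or plasmid copy number. In this vector I benefit either way, so I needn't settle that. I will cut with HpaI and SfoI, religate the blunt-ended backbone without the intervening segment, and build every amber mutant in that.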